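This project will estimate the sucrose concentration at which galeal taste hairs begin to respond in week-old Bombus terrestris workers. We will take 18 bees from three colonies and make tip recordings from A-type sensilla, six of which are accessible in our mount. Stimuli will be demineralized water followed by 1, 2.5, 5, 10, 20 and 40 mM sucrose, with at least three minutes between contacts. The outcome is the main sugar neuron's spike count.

**Eligible hairs.** Only positions 1, 2 and 3 from the tip will enter the estimate, and all three will be recorded in each worker.

**Rationale.** Positions 4–6 respond more strongly to water, with spikes that sorting cannot distinguish from the main sugar neuron's. Even nonstimulating sugars suppress this activity, so sucrose probably removes water spikes while adding its own. Subtracting blanks or including position additively would therefore understate the response and could inflate the threshold.

**Pilot.** Because support for the positional difference is thin, we will first apply water to all six hairs and follow the remaining background through a lactose series. Positions will be fixed before anyone views sucrose data.

**Counting.** We will score 0.1–1.1 seconds after the contact artifact, excluding the extra spike in doublets under 2.5 ms.

**Inference.** Counts from individual hairs will enter `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration categorical and the error distribution chosen from residual checks. We will report the lowest step significantly exceeding water after Holm correction, alongside the next lower step.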